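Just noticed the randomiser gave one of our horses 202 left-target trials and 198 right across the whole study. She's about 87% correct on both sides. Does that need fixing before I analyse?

No, that doesn't need fixing. A split of 202 to 198 is well within what a fair randomiser produces, and always choosing left would have earned her only 50.5%. With about 87% correct on both sides, she shows no sign of a side bias either.

Keep all 400 trials, analyse as planned and report the split in your methods.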